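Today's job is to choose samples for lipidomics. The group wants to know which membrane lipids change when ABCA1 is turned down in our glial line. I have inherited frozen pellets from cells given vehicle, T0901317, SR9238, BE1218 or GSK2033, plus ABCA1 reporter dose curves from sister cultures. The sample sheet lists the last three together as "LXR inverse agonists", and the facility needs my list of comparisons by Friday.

The lipid comparison depends on my "down" samples really being down. That heading cannot guarantee it, and neither can shared chemistry. On limited evidence, BE1218 partly induces the ABCA1 reporter in astrocytoma cells, although its two relatives suppress it. Including an inducer could dilute or reverse the lipid differences. So I will first score our curves at the dose the pellets received, using 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Only clearly negative compounds enter the "down" group, and inducers get analysed separately. LXRβ coactivator recruitment can back up those calls.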